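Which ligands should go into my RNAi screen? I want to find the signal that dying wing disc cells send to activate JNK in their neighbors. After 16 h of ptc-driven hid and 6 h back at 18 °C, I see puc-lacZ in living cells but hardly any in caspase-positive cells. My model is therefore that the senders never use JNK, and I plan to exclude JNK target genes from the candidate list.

Keep those candidates. Cells deep into apoptosis lose puc-lacZ signal, so your long pulse can hide JNK activity in the supposed senders. Before screening, remap with 6 h at 30 °C and 6 h at 18 °C, which should reveal it in dying cells too. Recovery matters because the reporter takes hours to appear. The timing is only a starting point, so compare with end-of-pulse and shifted no-hid discs. Also mark the ptc domain with GFP, since survivors inside it could be responding to their own Hid without any ligand.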